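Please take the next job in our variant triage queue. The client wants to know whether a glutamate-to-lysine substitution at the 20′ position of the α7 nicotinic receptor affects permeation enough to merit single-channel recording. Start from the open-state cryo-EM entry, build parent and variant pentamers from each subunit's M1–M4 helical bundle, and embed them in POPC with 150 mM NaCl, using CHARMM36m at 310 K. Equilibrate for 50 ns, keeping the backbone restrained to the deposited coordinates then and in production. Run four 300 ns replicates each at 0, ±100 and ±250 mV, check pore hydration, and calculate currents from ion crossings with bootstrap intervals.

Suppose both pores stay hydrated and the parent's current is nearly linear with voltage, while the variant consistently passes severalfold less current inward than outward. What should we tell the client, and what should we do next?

Replacing five glutamates with lysines changes the charge at the pore's outer mouth by ten units. That should deplete cations where inward current enters, while leaving their supply from the cytoplasmic side less affected, so the direction of the result makes sense to me. Both pores stay wet, which argues against dewetting. Counting noise also seems unlikely, since a 100 pS pore would give nearly 200 crossings at 250 mV across four replicates, and the replicates agree.

I am less sure that the size of the effect carries over to the receptor the client would patch. That protein has an extracellular vestibule and intracellular portals, both charged and both adding resistance. Our models share the same truncation, but its effects need not cancel, because 20′ sits near the cut and faces bulk solution. A vestibule that concentrates cations could partly offset the lysines, and resistance elsewhere could dilute their influence. The parent's linear curve cannot exclude either possibility. The restraints likewise hold the variant in the parent's open shape, so I know nothing about its gating. Still, I doubt that the missing domains would erase a charge reversal this large, and a full-length simulation would probably leave the recommendation unchanged.

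I also cannot assume that the two pores carry current with the same ion. A lysine ring might admit chloride, whose inward movement counts as outward current. Some of the apparent rectification could then be altered selectivity, possibly exaggerated by the missing vestibule.

I will separate the existing crossings into sodium and chloride for the report, and tell the client that the variant merits single-channel recording, with no further simulation. The prediction is reduced inward conductance, with the severalfold asymmetry established only for the isolated, restrained membrane domain. I will ask for parent and variant amplitudes at both polarities in matched solutions, because inward openings may be too small to resolve and could be mistaken for a dead channel.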